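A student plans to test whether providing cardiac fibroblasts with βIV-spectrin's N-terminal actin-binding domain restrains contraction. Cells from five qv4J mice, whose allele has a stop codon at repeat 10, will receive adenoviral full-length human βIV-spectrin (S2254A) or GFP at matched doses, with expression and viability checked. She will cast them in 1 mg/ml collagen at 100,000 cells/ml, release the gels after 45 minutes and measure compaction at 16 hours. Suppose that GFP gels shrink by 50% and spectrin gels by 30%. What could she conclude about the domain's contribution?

To attribute an effect to one domain, the compared cells must differ in that domain specifically. Here the virus supplies full-length βIV-spectrin, including the actin-binding domain, all the spectrin repeats and the C-terminal region. Any of these could account for a difference from GFP.

The mutant background does not narrow it down to the N-terminus. A stop codon at repeat 10 lies downstream of the actin-binding domain, so whatever truncated protein the qv4J cells make already contains it. What they lack is the later repeats and the C-terminal region, which provide scaffolding for partners such as ankyrin, STAT3 and CaMKII. Restoring those functions could reduce contraction without any contribution from extra actin-binding domain. The S2254A substitution removes a phosphorylation site near the C-terminus and does nothing to isolate actin binding.

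Matched doses and checks on expression and viability help establish that the effect belongs to the construct, but cannot locate it within the protein. For that, she should compare the full-length construct with an otherwise identical one lacking the actin-binding domain to test necessity, and express the domain alone to test sufficiency.

If the difference is consistent across the five mice, she can conclude that full-length S2254A βIV-spectrin reduces compaction from 50% to 30%, a 40% relative reduction. **She cannot tell whether the actin-binding domain contributes all, some or none of that effect.**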